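Seeing a yeast deletion strain from a library survive a night of drug treatment, you might decide that the missing gene hardly matters. Yet the same treatment can kill a fresh knockout. Repeated growth has probably favoured compensating mutations in the library stock. When a handicap lasts, the cells left to study tend to be those that found relief.

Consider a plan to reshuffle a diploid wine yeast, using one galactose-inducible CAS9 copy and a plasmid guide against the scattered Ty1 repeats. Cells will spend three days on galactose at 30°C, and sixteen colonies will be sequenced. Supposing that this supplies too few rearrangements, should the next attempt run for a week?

Here the lasting handicap is chromosome breakage, and relief comes from losing CAS9, as most survivors do. Like the library strain, they no longer suffer what the experimenter supposes, so a week would deliver far less than it promises.

The difference is that cutting probably creates its own exit, by provoking the loss or replacement of the chromosome segment carrying CAS9. Escapers therefore emerge already altered, with about three changes each, excluding whole-chromosome gains and losses.

A pulse of two to four hours gives much the same number, while sparing over three quarters of the cells rather than about one in a thousand. So keep any colonies lacking CAS9, and make the next attempt a pulse followed by glucose. Remove the guide plasmid, and get the extra rearrangements by screening more clones.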